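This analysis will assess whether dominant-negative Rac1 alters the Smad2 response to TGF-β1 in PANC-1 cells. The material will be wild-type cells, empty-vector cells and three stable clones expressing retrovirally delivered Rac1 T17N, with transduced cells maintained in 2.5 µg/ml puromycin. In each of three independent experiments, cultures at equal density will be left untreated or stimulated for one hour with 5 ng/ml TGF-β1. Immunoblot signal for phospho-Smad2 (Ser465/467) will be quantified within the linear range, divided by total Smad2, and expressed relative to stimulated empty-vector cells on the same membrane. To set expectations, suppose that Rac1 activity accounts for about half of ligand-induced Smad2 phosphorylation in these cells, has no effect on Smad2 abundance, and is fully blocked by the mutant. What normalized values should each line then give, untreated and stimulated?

Let's start with the ratio. Total Smad2 is unchanged, so our signal tracks phosphorylation, and stimulated empty-vector cells are 1 by definition. If we remove the Rac1-dependent half of the induced response, we keep the other half.

Could clonal quirks mislead us? PANC-1 is heterogeneous, and one clone might carry fewer receptors regardless of Rac1. To mimic or hide a twofold effect, however, all three independent clones would need sizeable shifts in the same direction. Scatter is much likelier than that, and the empty-vector cells cover transduction and puromycin exposure.

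We should also allow for autocrine TGF-β, which can give some phospho-Smad2 without added ligand. If we call that baseline b and it stays unchanged, the stimulated clones give b + 0.5(1 − b). With a rough baseline of 0.1, we get 0.55, which hardly moves our answer.

So we expect untreated values near zero in every line, roughly 0 to 0.1, and possibly slightly lower in the clones. After stimulation, wild-type cells should give about 1, empty-vector cells exactly 1, and each of the three T17N clones about 0.5.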